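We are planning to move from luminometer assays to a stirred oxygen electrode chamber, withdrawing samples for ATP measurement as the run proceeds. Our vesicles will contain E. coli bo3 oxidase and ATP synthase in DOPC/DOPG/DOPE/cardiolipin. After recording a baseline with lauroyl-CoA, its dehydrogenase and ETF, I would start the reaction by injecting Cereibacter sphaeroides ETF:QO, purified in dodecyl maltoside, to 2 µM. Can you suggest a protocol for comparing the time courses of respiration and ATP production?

Build ETF:QO into the vesicles and start the run with lauroyl-CoA instead. Injecting the enzyme gives a convincing oxygen trace with no ATP from acyl-CoA. Your dose is also four times the level, about 0.5 µM, at which such additions impair even NADH-driven synthesis. You can inject the NADH dehydrogenase NDH-2 at 1 µM and get ATP, but ETF:QO needs different handling, whichever instrument you use.

For each batch, take 400 µL of 10 mg/mL liposomes (your four lipids at 60:20:10:10 by weight, plus 15 nmol ubiquinone-10 per mg). Give them 10 minutes on ice in 0.5% sodium cholate. Introduce 207 µg ATP synthase, followed by 35 µg bo3 oxidase and finally 119 µg ETF:QO. Top up to 500 µL and leave at 4 °C for 15 minutes. Only then desalt, working cold. Centrifuge for an hour at 100,000 × g and take up the pellet in 200 µL.

Run a matching chamber with 100 µg/mL gramicidin A, subtract its ATP values, and plot the corrected time course against oxygen uptake.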